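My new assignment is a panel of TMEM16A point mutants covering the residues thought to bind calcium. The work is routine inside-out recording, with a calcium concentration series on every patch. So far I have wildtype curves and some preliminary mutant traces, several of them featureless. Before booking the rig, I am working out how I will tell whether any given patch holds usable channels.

My instinct is to finish with a huge dose of calcium. But then my control would rely on exactly what I have damaged. A severe mutant could sit through 10 mM without opening, and I would record an empty patch. Would strontium get around that? No, its preference for oxygen ligands makes it vulnerable to the same substitutions.

So I should stop ranking activators by how well they work on wildtype. What matters is how little the mutations change their effect. That points to cadmium, which is nearly calcium's size but chemically softer. It takes about 1 mM to half-activate wildtype, compared with about 1 µM calcium, yet mutants generally still respond in the millimolar range or a little below. That includes alanine and arginine substitutions, so I have no cysteines to engineer.

The solution will be 140 mM NaCl, 10 mM HEPES and 10 mM CdCl₂, adjusted to pH 7.2. I must keep EGTA and other chelators out, because I need millimolar free metal.

My first session goes to wildtype and the worst mutants, stepping from 10 µM to 10 mM cadmium at +60 mV. I'll fit current against concentration c using I = Imax/[1 + (EC50/c)^h], with h as the Hill coefficient. Wherever the curve fails to level off, my EC50 is just a lower bound.

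After that, the order on every patch is calcium series, cadmium, then washout to see the current fall back. Untransfected patches get the same treatment and should stay quiet.

When only cadmium works, I'll conclude that openable channels are in the membrane and their calcium activation is defective. I can't infer maximal opening or an undamaged site. When neither works, I'll mark the patch unresolved, bearing rundown in mind.

All this is based on mouse single mutants. If we move to doubles or another channel, I'll compare chemically varied ions afresh, since cadmium can also be a blocker.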